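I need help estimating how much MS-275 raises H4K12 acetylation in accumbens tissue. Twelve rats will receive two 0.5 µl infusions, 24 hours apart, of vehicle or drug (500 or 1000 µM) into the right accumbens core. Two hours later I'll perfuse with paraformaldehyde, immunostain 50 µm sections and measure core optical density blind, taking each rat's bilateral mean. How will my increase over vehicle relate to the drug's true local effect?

A 0.5 µl infusion acts locally, spreading roughly a millimetre from the cannula tip. MS-275 will inhibit class I HDACs in the right core, while little should reach the left. Your bilateral mean therefore averages one treated side with one essentially untreated side.

Your increase over vehicle will be about half the true local effect, assuming similar baselines and optical density that scales with acetylation. For example, if the right core rises from 100 to 160 and the left stays at 100, you will report 130, turning a 60% increase into 30%. Blinding and extra rats won't remove that dilution, and including core tissue beyond the drug's reach would shrink the estimate further.

Keep the hemispheres separate, and measure a predefined region around the verified cannula tip, excluding the damaged track. Compare the right core in drug-treated rats with the right core in vehicle rats. You can also compare right-minus-left differences between groups, which controls for variation in staining between animals as well as for infusion injury.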